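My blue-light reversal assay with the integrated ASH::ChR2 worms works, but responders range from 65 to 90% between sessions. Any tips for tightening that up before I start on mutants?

Some of that spread is just sampling. With 20 worms and a true response rate of 80%, sessions will commonly land between 65 and 90%, so your assay may already be fine. To tighten it, I'd work through these in order:

1. Test 30 to 50 worms per genotype per session, on at least three days. Giving each worm three to five pulses a minute or more apart also helps, provided you treat its response fraction as one observation and check for habituation.
2. Standardize the retinal, the likeliest source of real variation. Use one concentration, such as 400 µM in the OP50, and a fixed feeding time, such as 24 hours from L4. Keep plates dark at 4°C for no more than a week.
3. Measure light power at the agar each session, fix the LED position, and stimulate in the center of the spot. A timed pulse of 1 to 2 seconds at around 1 mW/mm² is a reasonable start.
4. Use well-fed day-one adults, picked as L4s, and keep the temperature steady.
5. Keep assay plates alike in dryness and food, since food changes ASH responses. Let worms settle for a fixed 5 to 10 minutes after transfer, under red-filtered light.
6. Stimulate only during forward movement, and define a response in advance, such as at least one backward body bend starting within 2 seconds. Score from video, blind to genotype.

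Before starting the mutants, run one curve with four or five light intensities. Saturating light gives the steadiest numbers but can hide modest defects, so use both a high intensity and one giving about 50% responders. Include retinal-free controls, because blue light itself triggers reversals through LITE-1, and keep the lite-1 background the same across strains.

Then go ahead, interleaving the parent line with the mutants in every session and including day as a blocking factor in the analysis. That takes care of most remaining drift.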